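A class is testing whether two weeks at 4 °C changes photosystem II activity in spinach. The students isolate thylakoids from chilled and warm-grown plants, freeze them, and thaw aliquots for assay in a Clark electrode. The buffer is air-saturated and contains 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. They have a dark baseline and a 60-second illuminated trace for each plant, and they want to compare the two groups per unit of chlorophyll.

An oxygen electrode records production minus consumption, so first consider whether the material consumes much oxygen in the light. Thylakoids of pine and spruce do. In pine, the uptake persists despite artificial acceptors and grows with cold acclimation, so the assay must be purged with nitrogen before and just after the sample is added.

These thylakoids come from spinach. Flowering plants lack the flavodiiron proteins thought to drive the conifer uptake, and removing oxygen makes little difference to a spinach assay. The traces recorded in air can therefore be analysed as usual.

Choose an early linear portion of each illuminated trace, using the same window for both groups, and subtract the slope of the dark baseline. Multiply this corrected slope, in nmol/mL/min, by the chamber volume in mL and by 60. Divide by the chlorophyll added, in µg, to obtain µmol O₂ per mg chlorophyll per hour.

Compare the groups with plants as the replicates. A lower rate after chilling can be read as lower photosystem II activity under the assay conditions.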